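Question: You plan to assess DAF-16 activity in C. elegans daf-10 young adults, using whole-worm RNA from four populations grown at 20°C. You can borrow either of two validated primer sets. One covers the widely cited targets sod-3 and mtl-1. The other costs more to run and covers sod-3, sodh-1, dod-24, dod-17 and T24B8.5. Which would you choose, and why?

Model answer: The first set recognizes activity through only one kind of outcome, so activity without that outcome will go unrecorded. Similarly, bacteria can cohere when pressed together yet fail a settling test, which also requires them to form sinking clumps.

Here the required outcome is induction. For unknown reasons, these worms induce neither sod-3 nor mtl-1, although their longevity largely depends on daf-16. The first set would wrongly suggest that DAF-16 is uninvolved.

I would choose the second, because the daf-10 signature mainly comprises lowered repressed targets, including dod-24, dod-17 and T24B8.5. I would average these separately from the induced genes. Since they also have other regulators, I would keep the food identical and repeat in daf-16 and daf-12 null backgrounds, accepting DAF-16 dependence only where losing daf-16 significantly reduces the change.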